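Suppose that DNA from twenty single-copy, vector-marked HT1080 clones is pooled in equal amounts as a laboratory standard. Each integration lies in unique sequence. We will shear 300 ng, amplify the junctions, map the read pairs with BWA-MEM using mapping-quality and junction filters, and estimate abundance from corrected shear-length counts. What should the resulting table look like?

Uneven PCR amplification is the familiar concern, but copies of a fragment share its length and are counted once.

The plan does resemble those in which a processing rule penalizes one class of real cases. A 95% whole-read BLAT cutoff can erase an entire site, probably because its shared flank differs from the reference, but this pipeline has no such cutoff. Counting each length once penalizes another class, the dominant clones, whose many molecules exhaust the available lengths. A clone at three quarters can then read as about half, even after correction.

That bias needs a large clone. Twenty equal contributions put each at 5%, within the range of roughly 1–10% where fragment estimates do as well as molecular tags. Expect about twenty major sites averaging 5%, with scatter from sampling and from some junctions being recovered more efficiently than others. Run the library as planned, and report the shear-length fractions.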